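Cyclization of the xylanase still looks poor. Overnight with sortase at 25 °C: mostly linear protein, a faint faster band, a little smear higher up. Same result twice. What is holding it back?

My best bet is that the two ends cannot reach each other within the sortase active site. The faint faster band is probably circular protein and the smear oligomers, so some chemistry is happening. With so little of either, one terminus may also be poorly exposed.

The causes I would consider, in order, are these:

- The termini are too tight against the fold or too far apart. Check the structure, then add about five flexible residues at each end, inside the terminal glycines and recognition motif, or more for a wide gap.
- The N-terminal glycine is blocked. A retained methionine or leftover tag residues prevent ligation. Generating the glycine by SUMO protease or TEV cleavage fixes this.
- The sortase is underperforming. Try fresh enzyme in 50 mM Tris pH 7.5, 150 mM NaCl and 10 mM calcium chloride, avoiding phosphate. For 10 to 20 µM xylanase, use 1 to 2 µM pentamutant or at least equimolar wild type.
- Overnight is too long. The circle retains the motif, so sortase can reopen and eventually hydrolyze it, especially with evolved variants. Sample at 0.5, 1, 2 and 4 hours and stop at the peak.

The quickest way to separate these is intact mass on the starting protein and the overnight reaction. An extra 131 Da at the start means retained methionine. Hydrolyzed protein has lost its tail and is 18 Da heavier than the circle. Alongside, run a reaction with 5 mM triglycine. Efficient tail removal clears both the enzyme and the motif, pointing to the N terminus or reach. If the tail stays on while a known substrate reacts, the motif needs a spacer.

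If your His tag follows the motif, nickel resin will remove unreacted protein and tagged sortase, which may make a modest yield usable, although hydrolyzed protein comes through too. If longer linkers fail, I would move to split intein or SpyTag/SpyCatcher cyclization.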